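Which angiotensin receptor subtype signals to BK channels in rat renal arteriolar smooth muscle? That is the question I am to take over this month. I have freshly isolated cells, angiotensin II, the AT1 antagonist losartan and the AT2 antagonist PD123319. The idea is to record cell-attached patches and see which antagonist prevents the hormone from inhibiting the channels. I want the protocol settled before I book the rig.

Above all, I need a response for the antagonists to prevent. Angiotensin II alone won't provide one, because it raises calcium in these cells without detectably altering BK activity. Depolarizing in high potassium won't help either. Every group could look alike, and I would learn nothing about receptors. With ionomycin holding calcium high, the hormone takes away about 90% of the activity, so that is where I will work.

1. I will set up at room temperature, using physiological saline with 1.8 mM calcium. The pipette will contain about 145 mM KCl and sit at 0 mV.
2. I will assign cells to losartan, PD123319 or no antagonist, and maintain that treatment throughout.
3. After sealing, I will collect baseline NPo, meaning channel number times open probability. I expect very few openings.
4. Next I will add 1 µM ionomycin and record the plateau. Activity normally climbs about tenfold.
5. Without removing ionomycin, I will add 100 nM angiotensin II. Some cells in every group will get vehicle at the matching time, so that fading cannot pass for inhibition.
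6. For each patch, I will work out 1 − NPo(hormone plus ionomycin)/NPo(ionomycin). The denominator must be the plateau, since that is the activity the hormone acts on.
7. I will compare hormone with vehicle within each group, then ask which antagonist shrinks that difference.

I have to word the conclusion accurately. Ionomycin pushes calcium higher than angiotensin II does, which might itself produce or magnify the inhibition, so I can't claim the same coupling at physiological calcium. I will frame the result as the receptor dependence of BK inhibition at high calcium, and book the first session for hormone versus vehicle on the plateau.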